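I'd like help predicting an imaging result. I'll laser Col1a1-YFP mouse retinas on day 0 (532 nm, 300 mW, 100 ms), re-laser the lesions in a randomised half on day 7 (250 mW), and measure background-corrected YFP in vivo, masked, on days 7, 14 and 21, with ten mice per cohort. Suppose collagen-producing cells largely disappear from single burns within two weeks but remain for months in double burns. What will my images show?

The images will follow cell persistence provided that fluorescence turns over faster than the imaging interval and the light can reach and leave the lesion.

Reporter lag is the first concern. YFP matures within hours and typically has a cellular half-life of roughly a day or a few days, against seven days between sessions. With a two-day half-life, about 9% remains a week after production stops, and under 1% after two weeks. Dying cells lose it sooner. Carry-over would need a half-life of a week or more to conceal the decline.

The second laser could also bleach YFP, which absorbs at 532 nm, and kill labelled cells. However, a 100 ms exposure is followed by a week for resynthesis and repopulation. Any dip should be over by day 14, although the day 7 images should precede re-lasering to give a valid baseline.

Finally, injury changes the optics. Blood, oedema and pigment attenuate the signal, while debris and macrophages add local autofluorescence that background subtraction may miss. If double burns retained roughly five times as many labelled cells, even a twofold extra attenuation would leave a clear difference. Erasing it would take about 80% signal loss, plausible under a dense haemorrhage but unlikely across a cohort two weeks after injury. Autofluorescence should mainly leave a faint floor.

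Both cohorts should therefore show similar bright spots on day 7. Single burns should be much dimmer by day 14 and near that floor by day 21. Double burns should remain bright at both times, possibly growing larger or brighter than on day 7, with the clearest separation on day 21. Their signal on day 21 should also exceed that of single burns on day 14, when each is two weeks past its last injury. Fixed, unsaturated acquisition settings will preserve this contrast.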